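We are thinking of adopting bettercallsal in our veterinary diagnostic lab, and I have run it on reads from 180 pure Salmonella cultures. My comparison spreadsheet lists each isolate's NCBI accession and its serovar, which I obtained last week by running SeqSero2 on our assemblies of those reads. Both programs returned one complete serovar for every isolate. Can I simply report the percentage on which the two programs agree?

Yes, divide the matching calls by 180, multiply by 100, and report that as concordance, with software versions, settings and any disagreements listed. Such comparisons can mislead when the comparator is copied from a database, because precomputed serovars may differ from a local run of the same program and make the second tool look worse. Your SeqSero2 calls came from your own run on the same sequencing data, so no stored label enters the calculation. There is nothing to regenerate, and your spreadsheet already answers the question.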